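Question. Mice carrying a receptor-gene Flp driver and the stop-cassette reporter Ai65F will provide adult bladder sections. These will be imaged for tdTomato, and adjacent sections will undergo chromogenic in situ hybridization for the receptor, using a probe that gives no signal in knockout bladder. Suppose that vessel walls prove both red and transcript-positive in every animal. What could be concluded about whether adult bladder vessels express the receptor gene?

Model answer. Nonspecific probe binding is the obvious concern, but the blank knockout tissue answers it.

More subtly, the design contains something presumed silent until switched on, and such things often retain activity that is then misattributed. A chloride channel mutant whose slow gate supposedly stays open, for example, still closes it often enough to distort measurements of its fast gate. Ai65F, for unknown reasons, can make tdTomato in bladder, tracheal and gut vessels without Flp, so a claim based on red vessels needs reporter-only controls from the same organ.

That background can mislead, however, only if the inference depends on the reporter. Here the probe detects the receptor's own RNA. The red signal may well be background, and the answer would be the same. Read the hybridization as usual and conclude that adult bladder vessels express the gene.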